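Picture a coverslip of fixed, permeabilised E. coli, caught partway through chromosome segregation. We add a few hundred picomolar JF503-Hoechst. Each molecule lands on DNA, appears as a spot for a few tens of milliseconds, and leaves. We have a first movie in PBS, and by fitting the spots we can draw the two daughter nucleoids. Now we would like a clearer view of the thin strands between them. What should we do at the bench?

Most of you would leave the buffer alone. The blinking comes free with binding, so why add a thiol that might switch the dye off? Well, you would be giving away light. These probes are brighter in Tris with cysteamine, or MEA, and their visits to DNA look about as long as before.

Write this down: 100 millimolar Tris, 100 millimolar MEA and 10 millimolar sodium chloride, freshly made and taken to pH 8.0 at the end. You need no oxygen scavenger. With JF503, expect the uncertainty to shrink to roughly two thirds of its PBS value. Since uncertainty goes as one over the square root of the photon count, that is worth about double the signal.

Then convince yourselves. Film the same bacteria in each solution, with identical settings and three washes between. Compare photons per frame and nearest-neighbour precision before linking localisations, and check that event lengths and rates hold up. Remember that this is a recipe for fixed cells, and we do not yet know why it works.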